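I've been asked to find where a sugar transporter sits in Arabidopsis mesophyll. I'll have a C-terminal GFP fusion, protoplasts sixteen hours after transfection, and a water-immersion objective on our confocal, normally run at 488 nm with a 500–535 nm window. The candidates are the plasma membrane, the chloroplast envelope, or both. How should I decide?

One candidate is the edge of a heavily pigmented body. Wherever tissue contributes to an optical reading, its contribution has a pattern, and that can resemble the expected result. In brain imaging through a mouse's skull, running can brighten even a calcium-insensitive label, possibly because light-absorbing vessels narrow, and it looks like neural activity.

My risk is emission, and my pattern is spatial. Chloroplast autofluorescence can outline the organelle in green, despite chlorophyll peaking in the red. I could report "both" for a purely surface protein.

So a ring won't count until I've identified its light. I'll image GFP-free protoplasts at the same power, gain and display settings. Then I'll measure lifetimes at the rim, in the chloroplast interior and in unmistakable GFP, expecting about 2–3 ns for GFP and usually less for background. Failing that, I'll unmix with reference spectra from GFP and unlabelled chloroplasts. Only a ring that passes goes on to envelope markers.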